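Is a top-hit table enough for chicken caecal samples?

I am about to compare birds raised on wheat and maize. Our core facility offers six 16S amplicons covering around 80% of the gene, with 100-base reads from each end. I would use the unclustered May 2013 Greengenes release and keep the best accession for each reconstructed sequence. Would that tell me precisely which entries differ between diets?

No, because many of those accessions will be tied with others. With that sort of panel and that release, expect only about 40% of entries to have a signature of their own. The extra regions do shrink the tied groups enormously, and this limit concerns individual sequences. One region often suffices for genus or species.

Get the facility's primers and work out your figure:

1. Expand database entries containing up to three ambiguous bases, exclude those containing more, and deduplicate.
2. Run in silico PCR with no more than two mismatches per primer.
3. Keep only what your reads cover at each end. Any unread middle contributes nothing.
4. Group entries identical throughout and count the singletons, adding regions one by one.

Let that number set what you promise. When the caecal data arrive, separate reads by primer, match them to references and estimate abundances in one fit across regions. Compare wheat with maize at the group level, printing beside each group its effective number of candidates, exp(−Σ p ln p), with p being within-group shares.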